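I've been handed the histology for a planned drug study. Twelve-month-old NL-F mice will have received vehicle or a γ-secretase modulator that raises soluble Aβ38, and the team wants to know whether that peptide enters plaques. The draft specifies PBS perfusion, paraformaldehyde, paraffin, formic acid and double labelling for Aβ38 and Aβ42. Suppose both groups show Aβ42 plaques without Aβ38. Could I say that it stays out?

That would be an argument from absence, made after putting the sample through a lot. A blank can mean that something was never there, or that processing left it undetectable. A control group doesn't separate these, because the same loss can flatten both groups.

For me, the doubtful stretch runs from fixation to acid retrieval. Paraformaldehyde may not hold fast-growing mouse plaques well enough, although nobody has proved that this is why signal goes missing. Good Aβ42 staining wouldn't reassure me, as it hardly depends on fixative. I might tell the team that the extra peptide never deposits when it actually does.

So I couldn't say it. NL-F plaques can appear to lack Aβ38 after paraformaldehyde and still show it after Bouin's fluid. I'll amend the draft to one day in Bouin's directly after perfusion, keeping four minutes of 98% formic acid. In a few mice from each group, I'll fix the opposite hemisphere in paraformaldehyde and image the pair identically. I'll judge the drug on the Bouin's sections, and treat any blank confined to paraformaldehyde as an effect of preparation.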